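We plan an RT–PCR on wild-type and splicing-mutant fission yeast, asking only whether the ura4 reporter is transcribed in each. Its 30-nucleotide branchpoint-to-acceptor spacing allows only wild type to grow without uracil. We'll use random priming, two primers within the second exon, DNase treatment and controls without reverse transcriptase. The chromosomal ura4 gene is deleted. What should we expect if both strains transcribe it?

Plasmid DNA could mimic a transcript, but your DNase step and controls cover that.

You are moving a construct from a test that needs little product to one that needs more, which can erase a contrast. With a reporter this weak, wild type grows on barely detectable spliced RNA, so comparing splicing on a gel would call for an intermediate construct.

That only matters when the answer depends on seeing spliced product. Yours may well be scarce, but primers within one exon amplify spliced and unspliced RNA alike, and either proves transcription.

Go ahead with this reporter. Expect a band of the same size in both strains, absent without reverse transcriptase, and report it as evidence that both transcribe the gene.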